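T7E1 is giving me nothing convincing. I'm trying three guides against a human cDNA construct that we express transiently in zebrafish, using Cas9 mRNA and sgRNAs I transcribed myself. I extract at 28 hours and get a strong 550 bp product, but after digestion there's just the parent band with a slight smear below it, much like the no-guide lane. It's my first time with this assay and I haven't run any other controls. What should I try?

My best bet is that unedited construct is swamping the signal. Cytoplasmic plasmid probably escapes editing, so extract from nuclei instead of whole embryos.

Before reinjecting, run a positive control, because you can't yet tell a failed assay from failed editing. Mix two versions of an amplicon differing by a small indel 1:1, or use a kit control. Heat 200 ng of purified product in NEBuffer 2 at 95°C for five minutes, cool slowly to 25°C, add 10 units of T7E1 for 15 minutes at 37°C, and run on 2% agarose. Include a no-enzyme lane, since the shared smear is probably nonspecific digestion.

If that works, inject about 10 pg of plasmid, then preassembled Cas9 protein and sgRNA if you can, since mRNA takes time to translate. Use about 3 fmol, twice a genomic dose, injected separately to prevent cutting in the needle. At 24 hours, homogenize 20 dechorionated embryos in cold isotonic buffer, pellet, and spin the resuspended nuclei twice through 1 M sucrose (5,000 × g, eight minutes, 4°C) before proteinase K lysis. Test the first supernatant too, to see whether this enriched edits.

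Degraded RNA is the next suspect. Check both RNAs on a denaturing gel, confirm that the mRNA is capped and polyadenylated, and test each guide on your amplicon with Cas9 protein in a tube. Also inject a validated tyr guide with your mRNA, at roughly 50 and 300 pg respectively. Pigment loss at two days clears both the mRNA and your injections.

If those pass and the gel stays blank, use amplicon sequencing, because T7E1 misses editing below a few percent and many single-base indels. Keep your lysates for that.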